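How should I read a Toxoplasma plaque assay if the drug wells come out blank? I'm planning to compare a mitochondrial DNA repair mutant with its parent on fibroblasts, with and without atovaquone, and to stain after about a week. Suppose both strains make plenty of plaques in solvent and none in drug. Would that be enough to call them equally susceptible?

That call could count survivors as dead. An RH-derived TgMSH1 mutant and its parent both leave blank wells at days 5–7, yet reach roughly two-thirds and one-sixth survival by day 12 in 3 μM atovaquone. My bet is that they keep dividing slowly, rather than waiting for the drug to fade.

Your mutant may behave similarly, so leave the drug on, look for healthy vacuoles under high magnification, and fix treated wells together around day 12. Calculate 100 × drug plaques / solvent plaques, and call the mutant tolerant only if it beats its parent.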